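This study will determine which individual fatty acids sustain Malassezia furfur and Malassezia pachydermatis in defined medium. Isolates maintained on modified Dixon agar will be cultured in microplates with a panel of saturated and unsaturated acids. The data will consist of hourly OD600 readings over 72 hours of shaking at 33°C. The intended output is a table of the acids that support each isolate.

**Eligible cultures.** The primary analysis will use 0.5–1 mM fatty acid in 1% Tergitol NP-40, which permits growth without feeding the cells. Brij-58, the customary Saccharomyces carrier, is unsuitable because starved Malassezia fails in it even on oleic or palmitic acid. Since carried-over lipid can mimic weak utilization, inocula will be suspended in water and shaken for three days at 33°C in minimal medium without lipid or detergent.

**Outcome.** Growth is the rise in OD600 after subtraction of the supplement's own cell-free blank. Each acid will be compared with Tergitol alone, and microscopy will distinguish cells from aggregates.

**Validity.** Tergitol-only wells must stay clear, Dixon controls must recover in about a day, and palmitic and oleic acids must support growth. Palmitic acid failure despite Dixon recovery will prompt a carrier check before any negatives are scored.

**Limits.** The carrier evidence rests on one strain per species and is thinner for M. pachydermatis. Each isolate will therefore first be tested in both detergents, with and without palmitic acid. Negative calls will apply only to the free acid.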